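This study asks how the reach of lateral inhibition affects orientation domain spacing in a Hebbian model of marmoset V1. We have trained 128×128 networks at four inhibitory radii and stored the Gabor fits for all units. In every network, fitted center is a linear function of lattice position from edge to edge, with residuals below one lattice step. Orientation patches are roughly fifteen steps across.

**Choice of coordinates.** We will measure the maps on the lattice. That choice would be unsafe in a model with only local retinotopy, such as topographic ICA, where lattice domains can dissolve once units are placed at their receptive-field centers. Our centers follow lattice position throughout, and their residuals are tiny beside a patch. The lattice is thus already a scaled copy of visual space, and no separate clustering test is needed there.

**Measurements.** We will encode each preferred orientation θ as z = exp(2iθ), subtract the mean, and compute the radially averaged power spectrum. The wavelength at its peak will define the spacing Λ. Pinwheels will be identified where the phase of z winds through a full cycle around a small loop. Their density will be the count multiplied by Λ² and divided by the analyzed area.

**Comparisons.** We will trim the same border from all networks and plot Λ against inhibitory radius. Pinwheel density, which is dimensionless, will be compared directly with marmoset imaging data.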